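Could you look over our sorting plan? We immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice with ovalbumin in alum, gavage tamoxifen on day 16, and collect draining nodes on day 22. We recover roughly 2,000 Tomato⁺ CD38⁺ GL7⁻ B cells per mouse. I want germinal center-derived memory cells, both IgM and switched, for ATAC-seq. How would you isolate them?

Add a division-history reporter and collect only the labeled memory cells that have diluted it. Your driver also tags activated cells that bypass the germinal center, even at day 16, so about half your chromatin could come from them. An IgM⁻ IgD⁻ gate would remove the IgM memory you want, and ovalbumin bait might concentrate the bypassing cells.

Build S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, Col1a1-tetO-H2B-mCherry mice. Tomato has to go because it overlaps with mCherry. On day 13, shut off mCherry production with 2 mg intraperitoneal doxycycline, followed by six days of 1 g/L in 5% sucrose water. Keep your tamoxifen and harvest dates.

Gate live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets. In every mouse, draw the cutoff between follicular and germinal center cells, and sort below it. Report these cells as mostly germinal center-derived, since some cells divide extensively elsewhere.

Not every lab sees the same pattern, so run a pilot. Germinal center cells should be nearly all mCherry-low, high memory should be almost entirely unswitched, and low memory should be more mutated.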